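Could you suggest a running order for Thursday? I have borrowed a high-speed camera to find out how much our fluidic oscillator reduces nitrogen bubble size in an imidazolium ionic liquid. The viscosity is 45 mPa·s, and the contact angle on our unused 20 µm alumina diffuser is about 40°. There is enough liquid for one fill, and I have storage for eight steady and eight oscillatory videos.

Film all eight steady videos before any oscillation reaches the diffuser. That includes setup, so isolate the cell while tuning. In liquids like yours, pulsing probably draws liquid into the pores, and subsequent steady bubbles can be roughly 25–45% smaller for half an hour, perhaps until drying. Shuffling the videos could conceal about half of the real difference.

Begin clean and dry, wait for a stable size, and space the steady videos over, say, an hour. Then engage the oscillator, match mean outlet flow, allow settling, and film the other eight over a similar period.

Report 1 − O/S, where O and S are the oscillatory and initial steady number-mean diameters. Confirm that S − O is well beyond the drift projected from the first hour. Describe the videos as repeated measurements of a single run.

This persistence has not been widely tested. To see it in your cell, free some storage and film another hour of steady flow afterward, treating it as a separate, timed condition that never enters the baseline or drift estimate.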